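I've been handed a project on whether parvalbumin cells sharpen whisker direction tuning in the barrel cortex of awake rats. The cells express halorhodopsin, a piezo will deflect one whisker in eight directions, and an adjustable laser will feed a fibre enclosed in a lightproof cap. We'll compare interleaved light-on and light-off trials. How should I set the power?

Most people would ask whether the rat can see the laser, but the cap takes care of that.

My instinct is to try every power and keep the most effective. But that means applying the severest treatment before collecting any data, and a preparation pushed past its tolerance produces results that can pass for normal biology. Yeast given sorbitol together with mating pheromone often die, for reasons unknown, and the dead cells' misleading fluorescence makes two compatible responses look mutually exclusive.

What I depend on is a stable cortical network, and I'd be removing the inhibition that steadies it. In mouse auditory cortex, strong interneuron silencing can abolish sensory responses and leave bursting that doesn't reverse. If that happened here, both sets of trials would share it. I'd probably underestimate any effect and might write these cells off.

For rat barrel cortex this is only a suspicion. Even in mice it's unquantified, and labs' experiences with bright light vary. So I'll first record spontaneous firing and whisker responses with the laser still unused. With the piezo idle, I'll give brief pulses, rising from dim, and settle on the first that clearly increases spontaneous firing. A 25–100% rise is my provisional target, and I'll titrate each rat, since equal brightness needn't mean equal silencing. After calibration and again at the end, I'll check that light-off rates, burstiness and whisker responses are what they were. If they've changed for good, I'll repeat more gently in an unexposed rat.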